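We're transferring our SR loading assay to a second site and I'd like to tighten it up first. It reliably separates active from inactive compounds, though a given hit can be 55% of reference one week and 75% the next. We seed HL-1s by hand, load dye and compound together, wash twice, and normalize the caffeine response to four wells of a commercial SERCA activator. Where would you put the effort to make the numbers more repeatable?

I'd start with the reference, because its error enters every result. Check your old runs: if all the hits rise and fall together, normalization is the likely culprit. If they move independently, look first at compound handling and well variation.

1. Strengthen the controls. Use 12 to 16 wells each of reference and vehicle, spread across the plate. Score peak amplitude as a percentage of vehicle, with the reference confirming that the plate responds. Use single-use reference aliquots at a soluble plateau concentration, with a full curve each run. If yours is CDN1163, it makes a poor 100% standard: in HL-1s it can slow the caffeine decay dose-dependently, possibly through reduced sodium-calcium exchange, which may inflate its peak. Measure half-decay in every well to check, and flag hits that decay much more slowly than vehicle.

2. Standardize the cells. HL-1 calcium handling shifts with confluence and passage, so fix the seeding density, assay day, serum lot and passage window. Remix while seeding and rest plates for 20 minutes before incubation.

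3. Separate dye loading from treatment. Compounds can affect loading, and washing removes them unevenly. Load, wash, then add compound for a fixed time, say 30 minutes, and leave it in during the read. Compare this with the old protocol first, since potency may shift.

4. Fix the liquid handling. Specify residual volume, read temperature and caffeine dispensing speed. If washing lifts cells, try a no-wash dye.

Before transfer, run three hits spanning your range on three separate days, then repeat at the second site with the same cell bank and compound stocks. Set acceptance limits from those results, and keep one intermediate hit on every plate to reveal drift.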